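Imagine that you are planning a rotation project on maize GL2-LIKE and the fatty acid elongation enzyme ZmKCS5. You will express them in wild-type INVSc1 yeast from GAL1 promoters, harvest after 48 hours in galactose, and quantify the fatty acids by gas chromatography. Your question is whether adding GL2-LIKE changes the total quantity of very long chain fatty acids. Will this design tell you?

Yes, it will. These conditions mislead people who ask about chain length, because the pair stops at the host's 28:0 limit here, yet makes 30:0 when expressed from the GPD promoter for 72 hours in glucose. But look at your question. You are asking about quantity, and GAL1 shows that effect perfectly well, as roughly a doubling. So keep your galactose cultures. Run the empty vector and each single gene beside the pair, sum the very long chain fatty acids per unit of biomass, and compare the totals.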